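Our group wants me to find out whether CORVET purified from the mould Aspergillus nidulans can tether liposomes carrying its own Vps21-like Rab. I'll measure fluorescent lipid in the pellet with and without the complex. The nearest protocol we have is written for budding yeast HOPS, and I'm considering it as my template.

Budding yeast CORVET needs high PI3P and suitable surrounding lipids, so HOPS recipes can hide its activity. That isn't established for Aspergillus, but I should check for it.

My first mixture will be, in mol%, 10 PI3P, 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol, 1 fluorescent PE, and dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2. A blank still wouldn't prove the mould complex inactive. I'll start there, with a low-PI3P version alongside (adjusting PC) and buffer-only and Rab-free controls for each.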